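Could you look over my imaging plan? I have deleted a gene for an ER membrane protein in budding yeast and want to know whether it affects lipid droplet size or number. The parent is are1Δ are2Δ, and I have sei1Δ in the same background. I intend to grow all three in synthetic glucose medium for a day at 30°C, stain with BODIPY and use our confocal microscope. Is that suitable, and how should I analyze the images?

A droplet defect shows clearly only when cells store enough neutral lipid to reveal it. This is a problem in dga1Δ lro1Δ yeast, which store only steryl esters. Their droplets are so sparse and small at 30°C that even seipin loss looks mild, so they need 24 hours at 37°C.

Your parent is are1Δ are2Δ, which stores triacylglycerol. Seipin defects are already strong in these cells at 30°C, and warming does not enlarge their droplets. Go ahead at the temperature you planned.

1. Start overnight precultures of the parent, your deletion and sei1Δ, using at least three independent colonies of each.
2. Dilute to OD600 0.1 in inositol-free synthetic medium with 2% glucose.
3. Shake at 200 rpm and 30°C for 24 hours. Check that all strains are viable and stationary, because growth stage affects lipid storage.
4. Add BODIPY 493/503 to 1 µg/mL and acquire stacks spanning whole cells, using super-resolution if available.
5. Make maximum projections, apply a threshold and split touching droplets by watershed.
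6. Retain objects with circularity between 0.8 and 1.0, and record the major axis of a fitted ellipse as the diameter. Look through the rejected objects, which may include real clusters.
7. Size about 1,500 droplets per genotype. Count droplets in at least 100 cells, entering empty cells as zero.
8. Plot diameters in 0.05 µm bins and compare Gaussian and log-normal fits using Akaike's information criterion. Examine both tails, since a mixture of tiny and supersized droplets can leave the mean unchanged.

Expect sei1Δ to differ plainly from the parent. If it does, and your deletion matches the parent across replicates, you can report no detectable effect on droplet size or number under these conditions.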